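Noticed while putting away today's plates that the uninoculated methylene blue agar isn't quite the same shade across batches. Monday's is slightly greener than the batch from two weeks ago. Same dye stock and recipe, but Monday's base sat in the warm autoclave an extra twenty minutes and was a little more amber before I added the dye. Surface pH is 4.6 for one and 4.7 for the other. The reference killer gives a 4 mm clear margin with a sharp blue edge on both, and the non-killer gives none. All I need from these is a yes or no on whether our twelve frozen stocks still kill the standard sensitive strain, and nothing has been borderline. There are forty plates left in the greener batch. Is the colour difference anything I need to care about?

No, go ahead and use the forty plates. The extra twenty minutes of heat browned the base a little, and amber plus blue looks green. A pH difference of 0.1 is unimportant here, and your controls show that both batches work, with the same 4 mm margin, a sharp blue edge and nothing around the non-killer.

Store the plates bagged in the fridge, away from light, and test the twelve stocks with your usual two controls. If one comes up negative, repeat it from the freezer before writing it off, as you would with any batch. Next time, taking the base out of the autoclave promptly should bring back the usual shade.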